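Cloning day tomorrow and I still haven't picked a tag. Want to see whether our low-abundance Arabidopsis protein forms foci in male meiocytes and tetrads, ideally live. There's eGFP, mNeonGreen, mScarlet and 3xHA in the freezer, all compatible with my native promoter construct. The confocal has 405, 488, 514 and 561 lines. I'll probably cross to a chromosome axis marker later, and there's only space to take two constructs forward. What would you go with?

I'd take mNeonGreen and 3xHA forward. mNeonGreen is your best chance of seeing a scarce protein live, since it is brighter than eGFP and leaves the 561 line free for a red axis marker. The small HA tag covers you if the fluorescent fusion is too dim or doesn't function, and lets you immunostain spreads alongside ASY1 without waiting for a cross.

1. Tag the C terminus through a short flexible linker, unless that end is known to matter, and keep the introns.
2. Transform into the mutant if you have one, using heterozygotes if it is sterile, so that rescue tests the fusion. Screen 10 to 20 independent lines.
3. Image freshly dissected anthers, or gently extrude the meiocytes for a cleaner signal. Try 514 excitation, collecting about 520 to 560 nm, and compare it with 488 for contrast.
4. Run a nontransgenic plant at identical settings. Arabidopsis meiocytes and tetrad spores can each carry one green autofluorescent dot that passes for a focus. It may not appear in every setup, so check wild-type buds at 488, 514 and 561, today if you can.

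If you see that dot in green but not red and expect only one or two foci, take mScarlet in place of mNeonGreen. I'd swap HA for mScarlet if your axis marker is already GFP or YFP and live colocalisation is essential, although its slower maturation can cost signal with a short-lived protein. eGFP is the better choice only if you depend on existing GFP antibodies or traps, which don't recognise mNeonGreen.

Order a red ASY1 or ASY3 line now, so it flowers alongside your T1 plants.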